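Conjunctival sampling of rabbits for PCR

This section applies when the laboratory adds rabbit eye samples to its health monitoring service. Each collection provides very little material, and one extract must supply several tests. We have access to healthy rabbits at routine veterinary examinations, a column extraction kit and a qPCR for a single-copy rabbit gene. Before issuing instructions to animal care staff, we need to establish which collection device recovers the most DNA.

1. Make a small flocked swab the first candidate, with the cytology brush as its comparator. Choosing by roughness overlooks whether a head fits against the mucosa, keeps its cells and sheds them in extraction. In healthy cats, including anaesthetised ones, the soft swab offers roughly a fivefold gain in host DNA over a cervical brush. That evidence is narrow and may not extend to rabbits or smaller brushes, which is why the remaining steps are required.

2. Calculate the number of rabbits as 8 × (SD/difference)² + 2, which gives about 80% power. For example, a guessed SD of 1.5 cycles for paired differences requires 20 animals to detect one cycle. Enrol a reserve to cover exclusions.

3. Admit only rabbits with uninflamed eyes and negative tests for the infection of interest. Inflammatory cells carry host DNA that would be credited to the device.

4. Use both devices on every rabbit, one per eye, following a random list. Pairing removes variation between animals, and randomising prevents a favoured side from biasing the result.

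5. Store and extract all samples as the service will, for instance dry at −20 °C with elution into 50 µL. A device is only useful if it releases its load under those conditions.

6. Amplify the host gene in duplicate with a standard curve, which supplies the efficiency E. Verify that diluting either type of extract tenfold shifts Ct by about 3.3 cycles, since inhibition can mimic poor collection.

7. Work out ΔCt, the mean brush Ct minus the mean swab Ct, for each rabbit. Assess normality and then run a paired t-test, because overlapping raw values can conceal a consistent gap.

8. Record the yield ratio as (1 + E)^(mean ΔCt), taking E as 1 for exact doubling. A ratio above one favours the swab. Label it as host DNA yield, because diagnostic sensitivity can only be compared in infected rabbits.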